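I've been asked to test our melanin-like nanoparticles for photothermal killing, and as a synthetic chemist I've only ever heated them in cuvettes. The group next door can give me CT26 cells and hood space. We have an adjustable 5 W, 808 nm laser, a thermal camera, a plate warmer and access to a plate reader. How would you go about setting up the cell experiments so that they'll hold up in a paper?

I'd find a nontoxic particle dose and a harmless laser exposure, then show that together they kill. Have your neighbours teach you cell handling, and arrange an enclosed beam and 808 nm goggles.

1. Seed about 8,000 mycoplasma-free cells per well in 96-well plates, in 100 µL RPMI with 10% serum, and leave overnight. Space the wells to limit heat spread, and fill the edges with PBS.
2. Check that your particles are sterile and stable in medium, then test 0 to 200 µg/mL for 24 hours without light. Keep doses giving above 90% viability.
3. Clamp the fibre so the spot covers a whole well, and borrow a meter to measure power there. Start at 1 W/cm² for five minutes, about 0.32 W over the well. Test this and a few powers either side on particle-free cells, and stay below the first drop in next-day viability. Do this on the warmer, since cells at 37 °C are closer to heat damage and may tolerate much less power than at room temperature.
4. Incubate cells with particles for four hours. Leave them in for a simple first test, or wash first to test killing by cell-associated particles.
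5. Irradiate on the warmer at 37 °C, checking that its surface doesn't heat in the beam. Record temperatures with the lid off, since the camera can't see through it. Aim for about 50 °C with particles and below 40 °C without, though only viability can confirm that the laser alone is harmless.
6. Include untreated, particles-only, laser-only and killed-cell controls, all spending equal time outside the incubator. Vary concentration first, then power or time.
7. Measure viability 24 hours later. I'd use CellTiter-Glo if the reader does luminescence, or CCK-8 otherwise. Melanin absorbs light and can reduce assay dyes, so wash first, run particle-only blanks, and add particles to untreated cells just before the assay to check interference.
8. Confirm with calcein AM and propidium iodide imaging.

Run triplicate wells on three separate days, treating each day as one replicate. Report spot size, irradiance, volume, and starting and peak temperatures.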